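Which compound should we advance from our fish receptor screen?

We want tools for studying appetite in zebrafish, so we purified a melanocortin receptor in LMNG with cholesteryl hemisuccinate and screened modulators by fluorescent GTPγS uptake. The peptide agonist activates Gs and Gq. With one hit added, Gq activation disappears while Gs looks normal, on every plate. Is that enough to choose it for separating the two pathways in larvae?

A pattern like this can arise because the compound steers the receptor away from Gq, or because the receptor with both ligands bound couples poorly to Gq in detergent. Micelles can remove a single response even with cholesteryl hemisuccinate present. Normal Gs activity and consistent plates fit either explanation, so the deciding experiment is a repeat in lipid.

1. Establish a safe assay temperature. Hold aliquots at several temperatures for 30 minutes, find where half the radioligand binding survives, and work well below that.

2. Complete the panel, giving each G protein vehicle, peptide, hit, and peptide plus hit. Begin with 20 nM receptor, 100 nM heterotrimer and 100 nM BODIPY-FL GTPγS for 10 minutes at 15 °C, if stability allows. Titrate the ligands to confirm saturation.

3. Above all, run that whole panel in a bilayer, preferably from the same batch of receptor. You could start with 12% bicelles of DMPC:CHAPSO at 2.8:1. Use Dunnett's test to compare each treatment with the ligand-free wells from its own environment.

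4. Move to cells expressing the receptor, reading cAMP for Gs and IP1 for Gq. Include the peptide and hit together. If you trimmed the receptor for purification, test the full-length version too, since removing a tail can shift coupling.

5. Decide from the comparison. If Gq activation reappears in lipid, the loss depends on the environment and is a poor reason to choose this hit. If it remains absent in lipid and cells, you have support for a selective modulator. Until then, record it as a loss seen in LMNG/CHS that may reflect the lack of a bilayer and awaits a lipid test.

The evidence for this detergent effect is narrow and its mechanism is unproven. Your compound may well be selective, and steps 3 and 4 will let you check before you commit any larvae.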